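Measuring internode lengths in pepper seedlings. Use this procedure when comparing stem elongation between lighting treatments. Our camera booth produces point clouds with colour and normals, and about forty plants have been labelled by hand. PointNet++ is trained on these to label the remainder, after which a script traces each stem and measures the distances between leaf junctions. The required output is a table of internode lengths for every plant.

A point's colour and stored normal still describe its organ after its position has been scrambled. Heavy coordinate noise can therefore improve stem recognition, probably by preventing memorisation of a few plants' layouts.

1. Reserve validation and test plants, because tuning flatters scores.
2. Scale clouds to unit height and compute normals now, so that they describe intact surfaces.
3. At every training load, add independent Gaussian noise to each coordinate, leaving everything else unchanged. Disable clipping, which would weaken it.
4. Compare standard deviations of 0, 0.02, 0.04, 0.08 and 0.12, going higher if scores keep rising. This step matters most: noise matching camera error may achieve nothing, while noise that obliterates shapes can add roughly 15 points of stem F1.
5. Choose within the plateau of validation stem F1, averaged over several seeds, because class averages mute the change. Check that held-out loss no longer climbs.
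6. Confirm on the test plants, since the supporting evidence is narrow.
7. Label and trace unjittered clouds, restore their original scale, and check some lengths by ruler, because missed stem points can corrupt the trace.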